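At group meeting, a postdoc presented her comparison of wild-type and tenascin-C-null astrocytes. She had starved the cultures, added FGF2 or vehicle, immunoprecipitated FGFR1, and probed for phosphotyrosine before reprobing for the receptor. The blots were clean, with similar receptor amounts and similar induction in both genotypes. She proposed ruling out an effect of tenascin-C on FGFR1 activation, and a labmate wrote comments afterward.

Ruling it out now would mistake equal net phosphorylation for equal activation of the receptors that FGF2 could reach. Cells missing a matrix protein may display more or less receptor while containing the same amount, and your precipitation cannot distinguish those cases.

Please repeat the experiment with sister dishes for surface biotinylation. Keep FGF2 out of these, since stimulation can remove receptor from the membrane. Use a cell-impermeant reagent, quench before lysis, and blot the streptavidin-bound fraction. FGFR1 divided by transferrin receptor gives S. Make sure that transferrin receptor is steady across genotypes, that a cytosolic protein stays unbound, and that leaving out biotin eliminates the bands.

Within each preparation, normalize S and your vehicle-subtracted phospho/total, R, to wild type. Then take R/S, or R × T/S if relative total receptor, T, has moved. Average afterward, and bring us R, S and the quotient.

A flat R with reduced S would suggest stronger activation per exposed receptor, though it would not prove a direct effect. In that case, test whether restoring tenascin-C reverses both changes.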